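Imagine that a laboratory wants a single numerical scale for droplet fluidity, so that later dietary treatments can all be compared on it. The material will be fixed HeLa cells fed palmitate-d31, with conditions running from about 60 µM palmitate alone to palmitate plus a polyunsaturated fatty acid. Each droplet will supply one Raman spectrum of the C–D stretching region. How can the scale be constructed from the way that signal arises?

Ordered deuterated chains give a narrow peak near 2100 cm⁻¹, which disorder widens and moves upward. A droplet's spectrum can therefore be written as

S(ν) = aR(ν, r) + bB(ν) + c + dν,

where R is a reference at mixing ratio r, B is background, and c + dν is the baseline.

A fit always returns some r, which is meaningful only if R can take the droplet's shape. Merely changing with ratio is insufficient. Oleic/palmitic-d31 mixtures change, yet never reproduce palmitate-loaded droplets, a failure that might reflect imperfect mixing. The phospholipids DOPC/DPPC-d62 at r = 0–8 reach nearly every cellular shape, with loaded droplets near zero. Since droplets are chiefly neutral lipid, r expresses order and not composition.

It follows that shape must be verified first. At the working temperature, compare both extreme treatments with dried spots of each series at 0, 1, 2, 4 and 8, checking that several positions agree. Then obtain R from phospholipid spots every 0.5, with about ten positions each, normalized over 2000–2300 cm⁻¹ and interpolated.

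Adopt r as the scale, and report droplets beyond it, including those peaking just below pure DPPC-d62, as out of range.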